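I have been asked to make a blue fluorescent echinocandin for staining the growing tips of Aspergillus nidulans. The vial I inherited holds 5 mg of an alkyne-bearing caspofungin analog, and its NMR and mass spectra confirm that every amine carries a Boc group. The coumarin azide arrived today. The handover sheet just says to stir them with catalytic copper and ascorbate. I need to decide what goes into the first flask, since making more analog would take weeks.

An echinocandin with protected amines can still fail to click at all, probably because its clustered hydroxyls and amides sequester the small amount of copper. So I will include 2,2′-bipyridine from the outset. My first guess is 0.2 equivalents premixed with 0.2 of copper(I) iodide, plus 0.4 of ascorbate and two of azide, in DMF under argon. Support for this is limited and labs disagree, so I will also run a tiny ligand-free portion and check both by LC-MS at two hours for the summed mass of the partners.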